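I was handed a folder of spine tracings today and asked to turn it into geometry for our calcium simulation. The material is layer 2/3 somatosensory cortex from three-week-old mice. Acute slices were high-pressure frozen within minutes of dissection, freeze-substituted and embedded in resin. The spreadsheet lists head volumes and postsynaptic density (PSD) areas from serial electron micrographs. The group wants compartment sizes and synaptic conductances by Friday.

Spine heads can shrink during aldehyde immersion and conventional dehydration while their PSDs stay the same size. With slices processed that way, I would calibrate the two separately, beginning with ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs. Since reports vary, I would also check those numbers against matched frozen tissue.

These slices, though, were high-pressure frozen and freeze-substituted. They already are the preparation that those factors convert to. Multiplying my volumes by 1.81 would compensate for a loss that never happened and cut the predicted calcium rises nearly in half.

So I will use the measurements as they stand. I will confirm the pixel size and section thickness, look over a few tracings, and enter each head volume directly as its compartment volume. Each conductance will be the measured PSD area times our usual conductance per unit area. In the methods, I will state how the tissue was prepared and note that slices only approximate living brain, since cutting can make them swell.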